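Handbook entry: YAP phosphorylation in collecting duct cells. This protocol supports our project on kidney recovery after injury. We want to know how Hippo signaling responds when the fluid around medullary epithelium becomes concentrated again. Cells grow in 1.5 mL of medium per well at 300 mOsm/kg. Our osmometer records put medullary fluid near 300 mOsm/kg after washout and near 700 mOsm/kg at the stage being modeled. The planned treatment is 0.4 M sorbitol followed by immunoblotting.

The direction of YAP's osmotic response depends on how far osmolality rises. About 0.1 M sorbitol for 20 minutes lowers YAP phosphorylation through OXSR1, apparently without NLK, and raises target gene expression. Doses of 0.2 M or more increase phosphorylation. A standard dose therefore misleads when the tissue gains only about 100 mOsm/kg, as mouse colon does while regenerating after dextran sulfate sodium colitis. Our medullary rise is 400 mOsm/kg, so the planned treatment is appropriate.

1. Record the dose calculation. Sorbitol in mM roughly equals the rise in mOsm/kg, and 700 minus 300 gives 400 mM. This ties the treatment to the tissue.

2. Seed all wells at the same density, because crowding changes YAP phosphorylation independently of osmolality.

3. Add 1 mL of warm 1 M sorbitol, prepared in medium, to each 1.5 mL well. Add 1 mL of plain medium to controls, so that both groups receive the same handling.

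4. Lyse at 20 minutes with phosphatase inhibitors present. Fixed timing keeps wells comparable, and the inhibitors preserve the signal.

5. Measure phospho-S127 and phospho-S381 against total YAP, which corrects for differences in YAP abundance. Expect an increase, because strong osmotic stress activates LATS.

6. Measure CTGF and CYR61 transcripts before making claims about YAP output. At this intensity NLK can send YAP briefly into the nucleus despite its inhibitory phosphorylation.

7. When starting with a new line, include 0, 0.05, 0.1, 0.2 and 0.4 M at a single time point. Laboratories have had mixed results with the reversal and its threshold is uncertain, so check how your cells behave. Test longer exposures, salt or urea separately, since they need not act like a short sorbitol pulse.

Run the main experiment at 0.4 M as planned, and report it as the acute response to an osmotic rise of the size measured in the medulla.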